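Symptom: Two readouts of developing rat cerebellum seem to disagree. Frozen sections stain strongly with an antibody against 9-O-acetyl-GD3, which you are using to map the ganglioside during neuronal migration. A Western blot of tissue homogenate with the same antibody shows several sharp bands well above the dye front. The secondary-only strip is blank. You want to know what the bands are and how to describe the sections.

Likely cause: The antibody binds a glycan, and proteins may display similar terminal sugars. Their 9-O-acetyl sialic acid can persist through electrophoresis and transfer, so the bands should not be dismissed. In pre-B leukemia, D1.1 and M-T6004 recognize many proteins, including species near 75 and 100 kDa, the larger attributed to sialylated nucleolin. That pattern comes chiefly from one human line and needs checking for your tissue and clone.

Solution:

1. Prepare a lysate in 1% Triton X-100 at pH 7.4. Compare adjacent strips probed with your antibody, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc probe, which reports 9-O-acetyl sialic acid.

2. Capture O-acetylated glycoproteins on Cancer antennarius lectin with 50 mM calcium chloride, then release them with 200 mM citrate. Blot the input, flow-through and eluate. Many reactive proteins may pass through, so do not call every band O-acetylated.

3. Treat the eluate with sialidase. If the leukemia pattern holds, the 100 kDa band will vanish and nucleolin will move to roughly 75 kDa. An antibody-reactive doublet remaining there could mean resistant sialic acids or binding that needs no sialic acid. The Clostridium perfringens enzyme favors α2,3 linkages and may be hindered by O-acetylation.

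4. Immunoprecipitate each candidate and blot it with the glycan antibody, because matching size does not prove identity. Submit unknown bands for mass spectrometry.

5. Incubate replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. A protein is O-acetylated if only active enzyme abolishes Fc probe binding. Repeat with your antibody to learn whether it also requires the modification.

6. Verify the ganglioside in a cerebellar lipid extract by thin-layer immuno-overlay or mass spectrometry. Avoid alkali, which strips the acetyl ester.

Describe the sections as showing antibody reactivity. Even if the lipid is present, proteins may contribute an unknown share of the staining in any layer.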